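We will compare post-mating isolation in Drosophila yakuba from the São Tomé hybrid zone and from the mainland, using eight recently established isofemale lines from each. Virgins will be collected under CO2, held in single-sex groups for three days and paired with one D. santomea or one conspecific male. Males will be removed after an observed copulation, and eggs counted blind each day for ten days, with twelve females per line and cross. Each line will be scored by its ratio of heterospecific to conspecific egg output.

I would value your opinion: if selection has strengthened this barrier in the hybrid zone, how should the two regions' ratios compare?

I'll follow the eggs from the mating onwards. A female receives sperm and seminal proteins, stores some sperm, and lays at a rate that depends on both. Watching the copulation removes mate refusal from the score, and removing the male prevents remating. If santomea sperm are stored poorly, lost sooner or stimulate laying less, her ten-day total falls. Hybrid death or sterility comes after laying, so it doesn't enter the count.

Which way would selection push that? Hybrid sons are sterile, so a yakuba female that has mated with santomea gains by spending fewer eggs on his sperm and becoming available for a conspecific sooner. That advantage exists only where the species meet, so I expect it to lower heterospecific output on São Tomé.

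I do wonder whether lines founded by single females could differ through inbreeding or founder effects. But a generally poor layer lays less in both crosses, and that largely divides out of the line's ratio. To fake a regional difference, the effect would have to be specific to heterospecific matings and lean the same way across eight independently founded lines. With recently established lines, I'd expect scatter rather than such a bias.

The count also includes unfertilised eggs, so a female that has run out of sperm may still contribute some. That could soften the contrast, but virgin-like laying is well below mated output, so I wouldn't expect it to erase or reverse it.

So if selection has strengthened this barrier, I expect the hybrid-zone lines to have lower heterospecific-to-conspecific ratios than the mainland lines. Both may be below one, with the island lines further below, and the gap should come from fewer eggs after santomea matings, probably most visibly in the later days. Comparing the eight line ratios from each region tests that prediction directly.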